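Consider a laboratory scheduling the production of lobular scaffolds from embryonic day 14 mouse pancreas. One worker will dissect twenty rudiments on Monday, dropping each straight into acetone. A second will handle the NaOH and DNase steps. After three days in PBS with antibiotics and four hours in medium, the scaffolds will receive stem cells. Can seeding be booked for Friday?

Solvent carryover need not delay it, given the long wash.

The timetable does assume that an unfinished matrix will keep its architecture once vacated. Where a framework relies on its occupants, any reinforcement must be scheduled before they go.

Embryonic pancreas collapses on decellularization, probably for this reason, even when the alkali is brief and dilute. Friday's cells would be seeded onto compacted clumps, and replacing those would take another timed pregnancy.

Friday is feasible if a crosslinking step is added at the dissection bench, ahead of the acetone. On Monday, prepare fresh 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7. Agitate each small batch of intact rudiments in it for 5 minutes at room temperature. Follow with 30 minutes in acetone, about 8 minutes in 10 mM NaOH and 30 minutes in DNase, rinsing with water after each step. The lobules and basement membranes are preserved, the scaffolds can still be seeded, and washing ends on Thursday.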